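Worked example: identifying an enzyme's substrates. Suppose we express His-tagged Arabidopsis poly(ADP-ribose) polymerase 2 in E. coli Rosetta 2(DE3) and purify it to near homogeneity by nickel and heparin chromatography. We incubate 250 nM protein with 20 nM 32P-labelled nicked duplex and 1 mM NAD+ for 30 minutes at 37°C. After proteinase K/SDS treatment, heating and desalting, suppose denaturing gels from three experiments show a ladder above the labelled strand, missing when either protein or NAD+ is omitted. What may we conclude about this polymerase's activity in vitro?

Let's follow the labelled strand. It meets roughly twelvefold excess polymerase, which binds the nick, switches on and has abundant NAD+ to draw on during the half hour. The enzyme probably modifies itself too, so could our strand simply be held back by bound protein or polymer? It next faces protease, SDS, heat and a denaturing gel. Noncovalent partners fall away, while ADP-ribose chains attached to DNA can survive, so the ladder points to covalent additions.

Could the strand have met an E. coli enzyme instead? Omitting protein also removes contaminants, so that control cannot tell us. However, this laboratory strain has no known enzyme that builds poly(ADP-ribose), and the known bacterial DNA ADP-ribosyltransferases add single units. Host NAD+-dependent ligase could seal a phosphorylated nick, but we would then see one discrete longer product. A contaminant would need an unknown polymer-building activity, which is far less likely than the purified polymerase doing its usual chemistry.

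We may conclude that Arabidopsis PARP2 uses NAD+ to covalently modify this nicked DNA in vitro, with the ladder indicating poly(ADP-ribosyl)ation. The gel does not locate the attachment site or show that the reaction occurs in plants.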